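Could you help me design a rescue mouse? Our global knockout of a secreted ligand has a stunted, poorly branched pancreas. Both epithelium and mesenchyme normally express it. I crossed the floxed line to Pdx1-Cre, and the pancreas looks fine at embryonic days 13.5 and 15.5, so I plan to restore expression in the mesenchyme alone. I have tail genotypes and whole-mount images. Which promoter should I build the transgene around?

Wait on the promoter, because you haven't excluded the epithelium. Even an early driver can leave enough undeleted cells to supply their neighbors. Quantify the floxed exon in epithelium sorted during branching. Then repeat with Ptf1a-Cre and Cre-only controls, scoring branches formed after it acts. An independent driver, even a later one, can uncover a missed defect. Until loss is shown to be near-complete, report only that this genotype showed no defect at those stages, leaving an epithelial requirement open. Labs' experiences vary, so let your measurements decide the construct.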